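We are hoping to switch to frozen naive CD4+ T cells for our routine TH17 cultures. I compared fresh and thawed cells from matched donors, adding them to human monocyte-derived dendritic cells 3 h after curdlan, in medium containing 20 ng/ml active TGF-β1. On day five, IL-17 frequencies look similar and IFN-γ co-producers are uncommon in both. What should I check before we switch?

A routine paired comparison is enough. Brief dendritic cell priming inflates IFN-γ co-production when T cells start responding before any TGF-β has been activated. Your medium supplies the active form from the outset, so that gap is absent.

For each donor, compare viability, total IL-17+ frequency, and double positives divided by all IL-17+ cells. If the differences between fresh and thawed cells, with their confidence intervals, lie within your acceptable assay variation, make the switch. Record the 3 h priming and the TGF-β1 supplement with the result.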